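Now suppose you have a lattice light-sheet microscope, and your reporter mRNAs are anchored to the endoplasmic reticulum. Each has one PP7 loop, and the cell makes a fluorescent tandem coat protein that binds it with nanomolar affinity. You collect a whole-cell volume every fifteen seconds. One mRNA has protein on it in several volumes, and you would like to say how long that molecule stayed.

You cannot tell, because you probably photographed several molecules. Inside cells, this tight binder tends to leave within seconds, and another takes its place. Changing microscopes does not slow that exchange. So give up the volume, label sparsely, and record one plane at least three times a second. Time each appearance separately, and check your system by varying the power and weakening the loop: only the weaker loop should appreciably shorten visits. To ask whether an mRNA recruits at all, label more fully and watch five minutes for one eight-second visit.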